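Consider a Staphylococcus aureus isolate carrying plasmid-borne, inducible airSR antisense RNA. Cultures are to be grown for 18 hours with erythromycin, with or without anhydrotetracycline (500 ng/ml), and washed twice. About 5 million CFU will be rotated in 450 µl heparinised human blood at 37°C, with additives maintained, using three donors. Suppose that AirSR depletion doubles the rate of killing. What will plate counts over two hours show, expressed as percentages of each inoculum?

Because each culture is normalised to its own inoculum, both curves start at 100%, even if induction reduces the overnight yield. Eighteen hours allows ample time for AirSR depletion, and keeping the inducer in the blood maintains it. If killing is roughly first order, doubling its rate squares the surviving fraction.

Anhydrotetracycline is present in only one arm, so I would consider whether it affects survival directly. It is a much weaker ribosome inhibitor than tetracycline, and although 500 ng/ml is towards the upper end of usual induction doses and may slow growth slightly, protein binding in blood will lower the free concentration. It is also below the levels at which tetracyclines usually impair neutrophils. To mimic your effect it would need to double the killing rate, and to hide it, halve that rate. Neither is likely. An empty-vector strain with and without inducer would document this, while erythromycin is common to both arms and covered by the plasmid's resistance.

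The other question is whether the blood's capacity would be overwhelmed. Your 450 µl holds roughly one to three million neutrophils, giving only a few bacteria per neutrophil. That is within their capacity for uptake, although some staphylococci will survive inside cells and the curves may flatten later.

You should see counts fall in both arms, with the induced culture falling faster and ending lower. As an illustration, if uninduced survival is 70%, 50% and 30% at 30, 60 and 120 minutes, induced survival would be about 49%, 25% and 9%. On a logarithmic axis, the induced slope would be about twice as steep while killing continues. Absolute percentages will vary between donors, but the order should hold within each. Plate on agar without inducer so that depleted survivors can recover and form colonies.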